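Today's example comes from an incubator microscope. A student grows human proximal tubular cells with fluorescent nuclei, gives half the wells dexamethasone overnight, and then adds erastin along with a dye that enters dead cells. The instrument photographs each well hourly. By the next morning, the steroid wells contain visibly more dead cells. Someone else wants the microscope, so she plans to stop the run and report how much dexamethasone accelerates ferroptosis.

She should keep her booking, because the wells that start dying first may later hold more survivors. Dexamethasone depletes glutathione, which favors early death. Through its receptor, though, it also induces ferritin and lowers the labile iron that feeds lipid peroxidation. Vehicle wells can therefore overtake steroid wells within hours.

So keep imaging until most vehicle cells exposed to erastin are dead. For each replicate and frame, divide the viable fraction under steroid plus erastin by that under vehicle plus erastin. Below one means sensitization, and above one means protection. Claim reversal only with a treatment-by-time interaction and convincing effects on both sides of one. Don't settle for the software's area under the curve, where opposite effects can cancel. If cumulative death falls, look for detachment or regrowth.

In sister wells, including steroid-only wells, measure glutathione, ferritin heavy chain and labile iron early and late. Confirm protection by LDH release, and check that ferrostatin-1 prevents death.

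The evidence for reversal rests on one cell line, and the iron explanation is correlative. Ferritin knockdown would let her test it.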